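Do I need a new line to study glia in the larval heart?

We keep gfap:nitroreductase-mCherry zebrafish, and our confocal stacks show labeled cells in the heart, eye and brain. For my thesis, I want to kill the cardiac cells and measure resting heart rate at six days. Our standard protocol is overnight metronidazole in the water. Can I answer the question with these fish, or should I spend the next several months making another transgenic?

A quick result from that protocol would credit cardiac glia with an effect that might come from killing glia in the brain. You may well be able to keep your fish, though. Inject metronidazole into the caudal vein, which can ablate the heart population while leaving retinal signal detectably unchanged from controls only if the dose is kept low enough.

You may hear that the injection will be diluted about a hundredfold and do nothing. That figure averages over the whole larva, whereas the vein delivers the bolus to the heart before it spreads. You may also hear that a drug that enters the brain must ablate there. Killing depends on how much arrives. First-pass exposure remains an unmeasured explanation, but neither objection justifies skipping the experiment.

1. Breed in a nuclear marker so that you can count cells.
2. Inject drug or matched vehicle within days 3 to 5, remembering that cardiac glia emerge around day 4. Try several doses, both once and daily, and settle on the least exposure that depletes the heart.
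3. At day 6, quantify mCherry in the heart and in the retina, your convenient off-target tissue. With background removed, fractional loss is 1 − treated mean / vehicle mean. Look for a clear cardiac drop and little retinal movement. Cut the dose if both drop.
4. Use around eight fish per group initially. To claim sparing, expand to roughly 16 × (standard deviation / smallest important difference)² per group and show that the retinal confidence interval excludes a loss you would consider unacceptable.
5. Laser-ablate the same cardiac cells in other larvae, with a separate control. A matching rate change argues against drug toxicity or brain damage.

The evidence is confined to young larvae of one line, gives no expected percentage loss, and leaves partial retinal loss possible. Since your conclusion depends on an intact nervous system, examine the brain, spinal cord and gut yourself.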